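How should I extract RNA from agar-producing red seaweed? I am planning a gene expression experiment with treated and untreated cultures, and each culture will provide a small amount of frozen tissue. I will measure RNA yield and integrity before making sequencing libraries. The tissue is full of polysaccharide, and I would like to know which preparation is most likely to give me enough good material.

Start with phenol-free guanidine lysis and a silica column, such as the standard RNeasy Plant Mini kit, followed by DNase. Polysaccharide makes CTAB with lithium chloride look like the natural choice, but in *Gelidium vagum* and *Gracilariopsis longissima* it recovers several times less RNA, and that RNA is less intact. The cause is unsettled and other agar producers may differ, so check yield and integrity on spare tissue. Keep phenol-free CTAB for brown seaweeds, compare both methods for anything else, and put your agar producer through the column first.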